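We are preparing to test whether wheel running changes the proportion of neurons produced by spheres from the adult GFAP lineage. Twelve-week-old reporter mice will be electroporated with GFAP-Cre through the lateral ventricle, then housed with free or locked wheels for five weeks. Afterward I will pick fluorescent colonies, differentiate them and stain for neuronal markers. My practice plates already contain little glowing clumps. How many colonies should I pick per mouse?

First secure a source of labeled spheres, because this design will probably leave you none to pick. The plasmid mostly enters the ependymal lining and misses sphere-forming cells. Expect those clumps to arrest at 5-10 cells and fade away, so differentiating them would not answer your question. Use GFAP-CreERT2 reporter animals and give tamoxifen before introducing the wheels. Evidence here is sparse, so compare both routes in roughly three mice each. Count only full-sized spheres, confirm that positives survive passage, and base your sampling on that yield.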